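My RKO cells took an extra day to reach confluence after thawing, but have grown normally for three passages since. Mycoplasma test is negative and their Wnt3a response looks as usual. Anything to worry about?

No, an extra day after thawing is normal, because some cells die and the survivors take time to recover. With three passages of normal growth, a negative mycoplasma test and the usual Wnt3a response, you can go ahead with your experiments. If stocks are low, this is a good time to freeze a few vials while the passage number is still early.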